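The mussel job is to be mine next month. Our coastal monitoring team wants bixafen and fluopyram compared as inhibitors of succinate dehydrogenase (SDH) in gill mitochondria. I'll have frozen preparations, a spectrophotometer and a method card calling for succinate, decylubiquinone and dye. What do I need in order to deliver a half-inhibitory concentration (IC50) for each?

Following the card alone won't tell me how much of each number comes from the reagents. Decylubiquinone shifts bixafen inhibition in freeze-thawed HEK293 cells and honeybee mitochondria. If that carries over to mussels, I could mistake an assay effect for a difference between fungicides.

So my first task is a paired test near each IC50, with and without 80 µM decylubiquinone. I'll try succinate:cytochrome c reductase at 550 nm, because it draws on the membranes' own quinone. I need replicates, solvent controls and malonate blanks to calculate percent inhibition. If the percentages agree, quinone can stay in that assay. If they differ, I'll try full curves without it.

I also need a glycerol-3-phosphate run, blanked with antimycin, to catch inhibition outside SDH. Any inhibition there calls for a direct complex III assay at stated decylubiquinol.

My manager will ask, "How much can we trust this alternative, and what if it doesn't work?"

It works in those human and bee preparations, but I must confirm a usable rate in gill. If either control IC50 approaches the succinate value, I'll report possible complex III involvement. If the signal barely clears the blank, I'll use the dye assay and report both fungicides at several stated quinone concentrations.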